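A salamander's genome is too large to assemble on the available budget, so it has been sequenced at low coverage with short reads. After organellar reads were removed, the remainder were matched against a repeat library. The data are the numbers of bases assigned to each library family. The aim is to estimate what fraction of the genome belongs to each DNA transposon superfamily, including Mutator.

A read reaches a superfamily in two moves: it matches a consensus, and it takes that consensus's name. Let b(f) be the bases assigned to family f, B the total bases examined, and L(f) equal 1 if the library calls f Mutator and 0 otherwise. Then

reported fraction = Σ L(f)b(f)/B.

With T(f) denoting true membership, the classification error is

Σ [L(f) − T(f)]b(f)/B.

A wrong name thus misplaces a family's entire contribution. Deeper sequencing and stricter matching leave L untouched. Since some vertebrate Mutator entries lack transposase support, the error can equal the whole estimate.

We therefore need independent evidence for T. Translate each consensus in six frames and align it to trusted catalytic domains from Mutator and other superfamilies, keeping tested entries out of the references. Set V(f) = 1 when the three DDE residues and neighbouring blocks support Mutator, or when termini and target site duplications tie f to a verified family. Otherwise set it to 0. This gives

confirmed fraction = Σ V(f)b(f)/B.

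Report the remainder as unconfirmed. True members can lose the domain, so a zero sum means "none confirmed" and cannot prove absence.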